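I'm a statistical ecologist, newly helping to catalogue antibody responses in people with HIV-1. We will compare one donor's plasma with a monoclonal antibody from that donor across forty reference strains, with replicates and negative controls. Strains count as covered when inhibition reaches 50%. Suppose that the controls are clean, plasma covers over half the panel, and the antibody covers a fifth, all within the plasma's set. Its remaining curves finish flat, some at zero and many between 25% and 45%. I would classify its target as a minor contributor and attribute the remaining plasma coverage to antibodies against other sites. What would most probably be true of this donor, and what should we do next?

The usual reading is that an antibody covering a fifth of the panel explains little of the plasma's breadth, leaving other sites to explain the rest. But could its target actually dominate? The flat curves between 25% and 45% make me take that seriously.

A merely weak antibody should give curves still rising at the highest concentration, while one that cannot recognize a strain should stay at zero. Clean controls and replication make noise an unlikely explanation for so many intermediate plateaus. It looks as though this antibody recognizes those strains and reaches saturation while neutralizing only part of each virus population. The 50% cutoff records all those detections as absences.

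There is a concrete way for that to happen. Even genetically identical HIV particles differ in the sugars attached to their envelope proteins, and in envelope conformation. An antibody that needs a particular form leaves the others infectious at any dose. Yet a monoclonal is only one member of an evolving family within the donor. Its relatives can bind the same site while tolerating different sugars, so together they could carry inhibition well past 50%.

Antibodies against other sites remain possible, especially for strains at zero, although relatives could cover those too. The antibody's coverage being nested within the plasma's fits either account. It is the plateaus that tip me, provided they fall largely on strains the plasma covers, because they suggest the target is present well beyond that fifth.

With moderate confidence, I expect that this donor's breadth comes substantially from antibodies against this same site, which the isolated clone represents incompletely. I would withhold the minor label. Next, I would disrupt the site by mutation in several plasma-covered strains showing plateaus, then compare plasma titres against mutants and their parents. A large drop would assign that coverage to the same target, whereas unchanged titres would support your attribution to other sites.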